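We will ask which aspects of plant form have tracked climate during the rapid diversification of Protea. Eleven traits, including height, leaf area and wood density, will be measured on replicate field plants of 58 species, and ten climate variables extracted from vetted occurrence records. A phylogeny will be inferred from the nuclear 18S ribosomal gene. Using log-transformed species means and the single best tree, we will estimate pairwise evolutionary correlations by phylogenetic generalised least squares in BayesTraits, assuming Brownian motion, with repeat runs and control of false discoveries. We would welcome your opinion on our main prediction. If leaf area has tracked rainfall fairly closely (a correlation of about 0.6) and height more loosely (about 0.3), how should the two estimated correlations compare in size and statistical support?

The estimated correlation responds to trait differences between relatives, scaled by the branch lengths separating them. With a sound tree and 58 species, 0.6 would be strongly supported, whereas 0.3 would be borderline (p roughly 0.02) and could easily fail correction across 110 comparisons.

That expectation requires the gene to resolve the radiation. Nuclear 18S evolves so slowly that rapidly diverged Protea species will probably have identical or nearly identical sequences. The single best tree will therefore contain largely arbitrary groupings and many zero or near-zero branches. Under Brownian motion, an ordinary trait difference across a tiny branch implies an enormous evolutionary change. A few such pairs can dominate the estimate, producing strong correlations where none exist, erasing real ones or making the covariance matrix singular. Repeat runs reuse the same tree, and false discovery control cannot repair invalid p-values.

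Consequently, the estimates cannot be expected to recover 0.6 and 0.3. Leaf area remains somewhat more likely to rank higher, but the sizes and support will be erratic, and the order could reverse. The remedy is a dated phylogeny from many nuclear loci, such as target-capture data, with analyses repeated across plausible trees. Only then should leaf area show the clearly larger, better-supported correlation.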